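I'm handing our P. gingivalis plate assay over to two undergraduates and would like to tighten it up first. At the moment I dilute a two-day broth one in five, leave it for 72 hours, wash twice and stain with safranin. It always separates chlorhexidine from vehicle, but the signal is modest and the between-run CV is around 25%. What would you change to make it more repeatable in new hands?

I'd fix the inoculum first, because two-day broths vary in density and viability. One in five is also heavy, which can reduce P. gingivalis biofilm formation. Use a late-exponential culture, usually about 24 hours old, adjusted to OD600 0.01 in prereduced medium. The best density may differ in your plates, so check 0.003, 0.01, 0.03 and 0.1 against your current dilution.

For more signal, try 0.1% crystal violet for 15 minutes, rinse, dry, elute in 30% acetic acid and read at 590 nm. Keep the 72 hours and two washes, but specify volumes and slow multichannel pipetting against the wall. Fill edge wells with sterile liquid, and include blanks, vehicle and chlorhexidine on every plate.

Compare old and new methods over three runs, keeping safranin if violet is no more precise. Then have both students process plates alongside you from one inoculum, which quickly exposes differences in washing.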